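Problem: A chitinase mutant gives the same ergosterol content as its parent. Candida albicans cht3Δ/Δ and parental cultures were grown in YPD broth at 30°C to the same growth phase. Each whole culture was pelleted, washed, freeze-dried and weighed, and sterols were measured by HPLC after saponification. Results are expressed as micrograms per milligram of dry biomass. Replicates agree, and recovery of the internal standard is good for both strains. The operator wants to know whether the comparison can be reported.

Report the comparison as it stands, and keep the broth protocol. Divide the recovery-corrected amount of ergosterol by the dry mass extracted, then give the difference between strains with its uncertainty across independent cultures.

This mutant does cause trouble when a result depends on counting. In YPD broth its cells remain linked after division, so a group yields only one colony or one cytometer event. Any amount divided by that count comes out too high. Work of that kind calls for growing both strains on Winge agar at 30°C and suspending them directly in PBS.

Here, however, the denominator came from a balance. A milligram of biomass is a milligram whether its cells are attached or free, and the extraction does not require a suspension of single cells. Nothing was counted at any stage, so there is no undercount to correct. Moving to nutrient-poor plates would simply measure sterols under another growth condition. State the medium and growth phase, and keep the conclusion in terms of dry mass.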